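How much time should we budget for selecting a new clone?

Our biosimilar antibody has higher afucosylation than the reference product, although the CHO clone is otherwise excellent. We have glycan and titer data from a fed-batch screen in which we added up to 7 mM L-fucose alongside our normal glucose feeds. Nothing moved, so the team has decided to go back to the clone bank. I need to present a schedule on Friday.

Schedule one more culture run first, because you may not need another clone. Fucose boluses can look useless over full glucose even when substantial replacement works. At every sugar feed, swap 0, 8, 17, 33 or 67% of the glucose mass for fucose, lowering the share if glucose runs out. Confirm the lowest useful share with acceptable titer in controlled bioreactors. Success varies by lab, and dose or timing might explain it as well as ratio does, so also test those same fucose additions with your glucose unchanged.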